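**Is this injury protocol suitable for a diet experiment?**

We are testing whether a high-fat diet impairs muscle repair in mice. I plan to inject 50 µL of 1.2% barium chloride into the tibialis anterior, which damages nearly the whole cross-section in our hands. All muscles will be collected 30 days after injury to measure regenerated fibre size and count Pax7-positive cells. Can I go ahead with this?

The standard 50 µL injection gives thorough damage, at the cost of killing more satellite cells and delaying their division relative to 10 µL. That matters when you sort cells or time activation within two days of injury.

You are collecting at day 30. Proliferation is comparable between those volumes by about day four, and satellite cell behaviour is similar at a month. Complete fibre damage matters more for your comparison, so go ahead with 50 µL in both diet groups, under anaesthesia with analgesia, and analyse the sections as planned.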